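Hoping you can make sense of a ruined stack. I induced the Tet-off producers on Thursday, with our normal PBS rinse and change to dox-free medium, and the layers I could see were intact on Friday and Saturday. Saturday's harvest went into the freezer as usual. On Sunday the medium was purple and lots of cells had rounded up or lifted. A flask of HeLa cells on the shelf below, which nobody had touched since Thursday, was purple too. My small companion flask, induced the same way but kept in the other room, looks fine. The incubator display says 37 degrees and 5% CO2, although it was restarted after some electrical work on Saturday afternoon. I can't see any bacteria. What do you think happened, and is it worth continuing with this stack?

The incubator most likely stopped delivering CO2 after Saturday's restart. Bicarbonate medium turns purple as it loses CO2, and hours at that pH will make cells round up and lift. The untouched HeLa flask points to the incubator, and your healthy companion argues against induction being responsible. Bacteria would usually turn the medium yellow.

The display can read 5% and be wrong, particularly if the sensor zeroed incorrectly on restarting. Check with an independent CO2 analyzer, or put a dish of fresh medium in each incubator and compare the color after two to three hours. You can also move the purple HeLa flask to the good incubator with its cap vented, where a return to red would confirm CO2 loss. Have the cylinder, regulator and any electrically operated supply valve checked, then get the sensor recalibrated. Meanwhile, move the other cultures and warn their owners.

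With that much lifting, I'd write off the stack for production and start a replacement now. Induced producers are already stressed and are unlikely to rebuild the layer within your collection window. If the material is precious and more than about half the cells remain attached, a rescue is reasonable. Gently replace the medium with warm, CO2-equilibrated, dox-free medium and move the stack to the good incubator. The change matters because stacks exchange gas slowly. Collect after 24 hours, keep that harvest separate until it's titered, and stop if lifting continues.

Saturday's harvest should be fine if it came off before the electrical work. I'd discard Sunday's medium, since it probably contains little active product and plenty of debris. Keep collecting from the companion, which gives you some material and a benchmark for any rescue.

Seed the new stack from uninduced cells kept elsewhere, or thaw a vial if your maintenance culture shared the faulty incubator.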